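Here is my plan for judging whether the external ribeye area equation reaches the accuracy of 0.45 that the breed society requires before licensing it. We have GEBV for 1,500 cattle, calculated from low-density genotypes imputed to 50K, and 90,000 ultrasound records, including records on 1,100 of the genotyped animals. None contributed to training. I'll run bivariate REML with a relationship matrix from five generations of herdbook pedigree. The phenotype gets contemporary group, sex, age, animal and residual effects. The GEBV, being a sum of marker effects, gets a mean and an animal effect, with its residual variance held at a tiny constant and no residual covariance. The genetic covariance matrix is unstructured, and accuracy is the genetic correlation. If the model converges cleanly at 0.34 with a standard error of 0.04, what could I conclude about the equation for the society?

Taken at face value, 0.34 with a standard error of 0.04 gives an interval of about 0.26 to 0.42, which falls short of the requirement. Much of the design supports that reading. None of the animals contributed to training, the ultrasound data are plentiful, and the main environmental effects are fitted. The genetic correlation also already allows for noise in the phenotype. But the standard error describes uncertainty only within the model you specified.

Fixing the GEBV residual near zero says that every difference in GEBV is inherited exactly as the pedigree predicts. That is reasonable for a sum of marker effects when the genotypes and pedigree are correct. Your genotypes, however, have passed through imputation, which adds errors of its own, and a wrongly imputed allele in a sire isn't transmitted to his calves. Any incorrect herdbook parentage adds further disagreement between the GEBV and the relationship matrix.

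Where can that variation go? With no residual available, REML must put it into the animal effect. This inflates the genetic variance of the GEBV without a matching increase in its covariance with ribeye area, so the correlation tends to fall. The distortion can exceed what the error's share of the variance suggests, because the model must explain noisy differences between close relatives as Mendelian sampling. It can converge perfectly cleanly while doing so.

I don't know that this would rescue the equation. With the covariance unchanged, pulling 0.45 down to 0.34 requires the variance to be inflated by about 75%, which is a lot if imputation is good. But inflation of 25% would mean a corrected estimate of 0.38, with an interval reaching the threshold, and a clear failure would become inconclusive.

I wouldn't yet tell the society that the equation fails. Refit the same data with the GEBV residual variance estimated, along with the residual covariance, and base your report on that fit. If the residual is negligible and the interval stays below 0.45, you can conclude with reasonable confidence that the equation misses their standard in these cattle.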